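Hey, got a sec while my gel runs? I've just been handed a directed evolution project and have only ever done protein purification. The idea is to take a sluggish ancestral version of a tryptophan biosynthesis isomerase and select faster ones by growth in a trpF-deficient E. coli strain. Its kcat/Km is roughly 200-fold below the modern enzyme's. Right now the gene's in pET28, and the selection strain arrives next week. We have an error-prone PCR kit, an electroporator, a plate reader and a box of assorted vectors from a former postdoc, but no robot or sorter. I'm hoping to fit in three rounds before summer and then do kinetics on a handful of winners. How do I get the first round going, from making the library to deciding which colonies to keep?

Start by moving the gene out of pET28, since its T7 promoter needs a polymerase your selection strain probably lacks. Look in the box for a low-copy vector with a lac or weak constitutive promoter, and clone the modern gene too.

When the strain arrives, plate ancestor, modern and empty-vector controls on M9 glucose without tryptophan. Find an expression level where the ancestor barely grows, because even a sluggish enzyme can complement when abundant.

Meanwhile, run error-prone PCR for two to four nucleotide changes per gene. Ligate, electroporate into a cloning strain, and aim for 100,000 to a million transformants. Sequence ten to check the mutation rate, then pool and miniprep.

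Electroporate the selection strain, recover in SOC, and wash twice in M9 salts to remove tryptophan. Spread several times your library size over selective plates at about 100,000 transformants each, with a dilution on LB plus antibiotic for counting. Incubate at 37 °C and mark colonies daily for up to five days.

Restreak 20 to 50 that appear before the ancestor and rank them in the plate reader. Reclone the best ten genes into fresh vector and cells, since host and copy-number mutations can mimic winners. Sequence those that still win and pool them for round two at lower expression.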